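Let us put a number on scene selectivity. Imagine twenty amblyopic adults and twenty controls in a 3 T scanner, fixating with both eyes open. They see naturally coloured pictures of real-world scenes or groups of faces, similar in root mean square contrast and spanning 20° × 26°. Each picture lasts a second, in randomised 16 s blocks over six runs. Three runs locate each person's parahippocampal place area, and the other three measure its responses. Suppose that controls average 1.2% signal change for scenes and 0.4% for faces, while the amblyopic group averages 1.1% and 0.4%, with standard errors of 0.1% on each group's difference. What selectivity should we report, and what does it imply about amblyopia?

Selectivity here is the scene response minus the face response. Because separate runs locate and measure each person's region, selection does not inflate either group's value.

Matching root mean square contrast does not match spatial frequency, however, and scenes may contain more fine detail than faces. That contribution might fail to cancel between groups, since amblyopia impairs fine-detail vision. To change the interpretation, it would have to explain much of the scene preference or differ substantially between groups. Neither is likely. The parahippocampal place area has some sensitivity to fine detail, but its scene preference survives considerable blurring. Both groups also view the same large pictures with both eyes open, so the fellow eye supplies detail that the amblyopic eye misses.

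The selectivity to report is therefore 0.8 ± 0.1 percentage points in controls and 0.7 ± 0.1 in amblyopia (mean ± standard error). The reduction is 0.1, with a standard error of √(0.1² + 0.1²), or 0.14, and a 95% confidence interval of roughly −0.2 to 0.4. Both groups show strong scene selectivity, with no evidence that amblyopia reduces it in this region under binocular viewing, although a moderate reduction remains compatible with the data.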